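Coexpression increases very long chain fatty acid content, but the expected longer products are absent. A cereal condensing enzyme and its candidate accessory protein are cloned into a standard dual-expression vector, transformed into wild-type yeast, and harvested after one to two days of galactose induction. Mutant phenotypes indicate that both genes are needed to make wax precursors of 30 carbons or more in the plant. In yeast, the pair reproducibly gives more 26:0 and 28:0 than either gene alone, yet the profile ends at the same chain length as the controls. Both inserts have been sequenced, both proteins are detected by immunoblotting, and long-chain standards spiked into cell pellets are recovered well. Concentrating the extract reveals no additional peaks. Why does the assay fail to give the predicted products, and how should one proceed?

The first suspect is the expression regime. A maize condensing enzyme (KCS) and its accessory protein can merely raise existing products after two days of galactose induction, yet make 30:0 when expressed constitutively for three days on glucose. Whether promoter, sugar or time is responsible is unknown, and other cereals may differ. Your reproducible increase shows activity, while the sequencing, blots and spikes argue against construct or detection problems.

Change all three together. Put both genes behind GPD (TDH3) on high-copy plasmids in a wild-type diploid, such as INVSc1 or BY4743, and grow in selective glucose at 30 °C for 72 hours, alongside empty-vector and both single-gene controls. Use three transformants each and monitor methyl 30:0 at m/z 466. Look for a product absent from every control, and confirm it in the second diploid.

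If the ceiling remains, the pair may not be sufficient to reach 30 carbons. Mutants show that a gene is necessary, and an enzyme that supplies 26:0 and 28:0 to a second KCS would give the same loss of longer waxes. Express Arabidopsis CER6 with CER2, which makes 30:0 in yeast, in the same vector and strain. Alongside it, run both swaps: the cereal KCS with CER2, and CER6 with the cereal accessory protein. Use GPD here too, since the Arabidopsis pair can succeed on galactose where a cereal pair may not.

If CER6 reaches 30:0 with the cereal accessory protein but the cereal KCS stops at 28:0 with either partner, that KCS probably sets the limit. Add other epidermally expressed KCSs from the cereal on another plasmid, keeping the original pair to supply substrate. If instead the cereal KCS reaches 30:0 with CER2, screen the cereal's other CER2-like proteins, since family members favor different lengths.

Another possibility is a poor fit with the yeast's two reductases and dehydratase, which complete each elongation cycle. Suspect this if only the Arabidopsis pair works, and add the cereal counterparts of KCR1, PAS2 and CER10. Silylate an aliquot first, because accumulating long 3-hydroxy acids would point to a stalled cycle.

If even the Arabidopsis pair fails, suspect the culture conditions or precursor supply. Grow for three to four days at 20 to 25 °C, and try another strain. Deleting ELO3 is a poor first move, since it supplies the 26:0 that the pair may need.

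If yeast still gives nothing longer, express the genes singly and together in Nicotiana benthamiana leaves, and analyze wax and total fatty acids after five days. Until then, the data support cooperation up to 28 carbons. Report that ceiling as provisional, with the promoter, medium, time and host.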